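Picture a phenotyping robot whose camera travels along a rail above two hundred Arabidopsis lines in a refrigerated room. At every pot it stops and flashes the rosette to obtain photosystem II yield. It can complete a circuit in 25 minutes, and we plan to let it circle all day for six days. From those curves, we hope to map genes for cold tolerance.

Let the plants' tolerance set that robot's pace. Pulse measurements repeated more often than hourly are reported to inhibit chilled Arabidopsis substantially. The evidence is preliminary and the cause unknown, but you could end up mapping responses to measurement. In the same run, have the robot skip matched pots during daytime, sparing them flashes and darkening. Compare predawn Fv/Fm, final ΦPSII and growth. If visited plants suffer, try less frequent circuits and retest. Begin with hourly circuits, and speed up only when the faster schedule shows no penalty.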